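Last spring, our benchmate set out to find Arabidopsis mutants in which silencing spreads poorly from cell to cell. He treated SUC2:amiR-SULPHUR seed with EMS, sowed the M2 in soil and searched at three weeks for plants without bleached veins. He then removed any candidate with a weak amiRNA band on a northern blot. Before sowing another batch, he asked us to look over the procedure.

Our main advice was to change the promoter. SUC2 halos partly reflect primary plasmodesmata and phloem transport, so real movement mutants can keep them. He should mutagenise an ATML1:amiR-SULPHUR line, in which RNA must leave the epidermis through secondary plasmodesmata to bleach the mesophyll. The seedlings to pick are those with partly regreened blades, preferably with epidermal silencing preserved. A weak band is also insufficient grounds for rejection. He should first measure amiRNA in both tissues, because a mesophyll/epidermis ratio below the parental value points to impaired movement.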